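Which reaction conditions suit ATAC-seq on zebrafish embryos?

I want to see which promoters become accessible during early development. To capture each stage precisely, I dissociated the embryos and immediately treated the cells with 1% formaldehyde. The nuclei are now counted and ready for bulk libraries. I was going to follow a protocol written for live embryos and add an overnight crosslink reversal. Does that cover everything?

Plan to tagment for 30 minutes at 55 °C as well. Adding reversal alone leaves you at 37 °C, which favours promoter signal only while chromatin is native. Once it is crosslinked, the preference flips, and 55 °C can give around 1.5 times the enrichment at transcription start sites. Enhancer coverage dips slightly, and mitochondrial reads increase.

Zebrafish may respond differently, as the evidence is sparse and human. Run one stage at both temperatures, compare start-site enrichment and mitochondrial content, and then process the whole series at a single temperature.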